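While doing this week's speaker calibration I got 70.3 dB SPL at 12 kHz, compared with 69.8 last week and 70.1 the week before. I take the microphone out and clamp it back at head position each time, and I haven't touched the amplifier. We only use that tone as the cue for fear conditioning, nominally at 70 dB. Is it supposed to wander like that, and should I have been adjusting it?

Yes, that's normal, and you were right to leave it alone. Your readings span only 0.5 dB and average almost exactly 70. At 12 kHz the wavelength is about 29 mm, so reclamping the microphone a few millimetres away can easily change the reading that much. The animal will meet bigger differences just by moving its head, and half a decibel won't matter for a fear cue.

Keep logging it weekly, with a tolerance such as 70 ± 2 dB. If a reading falls outside that, or the values creep steadily one way, reseat the microphone and check it with a calibrator before touching the gain.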